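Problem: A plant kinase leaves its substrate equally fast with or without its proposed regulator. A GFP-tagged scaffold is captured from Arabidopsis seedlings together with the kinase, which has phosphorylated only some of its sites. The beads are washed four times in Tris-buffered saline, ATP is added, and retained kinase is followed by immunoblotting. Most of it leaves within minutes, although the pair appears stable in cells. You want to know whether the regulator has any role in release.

Likely cause: A kinase that has just transferred a phosphate holds ADP, and losing that ADP may be the slow step that the regulator controls. Nucleotide-free lysis and washing can empty the pocket without separating the proteins. Added ATP then enters freely, making the regulator look unnecessary. Put the ADP back before searching for a lost partner.

Remedy:

1. Exchange the washed beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂.
2. Preincubate half with 10 µM ADP and half without nucleotide. Lengthen the loading time until release by ATP alone stops falling. Do not wash in nucleotide-free buffer afterward, since that can undo the loading.
3. Give portions of each half buffer, 100 µM ATP, regulator, or ATP plus regulator. If there are several regulators, also test each separately. Free ADP competes with ATP, so titrate their ratio for your kinase and then hold it constant across preloaded reactions.
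4. Include reactions with nonhydrolyzable AMP-PNP replacing ATP to check whether nucleotide binding suffices.
5. Start at 16 °C and sample from zero to 15 minutes. Warmer, longer incubations may allow release without ATP.
6. Divide retained kinase by bead-bound scaffold, then by the same ratio at time zero. Fit F(t) = P + (1 − P)exp(−kt), where k is the release rate constant and P is the resistant fraction.

Interpretation: Without preloading, a fast drop to a plateau suggests mixed occupancy, with 1 − P roughly estimating the empty fraction. Preloading should shrink the drop, and ATP plus regulator should restore release.

Limits: Support comes from bead assays on one animal complex, so confirm the mechanism by measuring ADP dissociation directly. Preloading is unlikely to help if catalysis has not occurred or ADP departure is not rate-limiting. If it changes nothing, investigate missing partners, membranes or phosphatases.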